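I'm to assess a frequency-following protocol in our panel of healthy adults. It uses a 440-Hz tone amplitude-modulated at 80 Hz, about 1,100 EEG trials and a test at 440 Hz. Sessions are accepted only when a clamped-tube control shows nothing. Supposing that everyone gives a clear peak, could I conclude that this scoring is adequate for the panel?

Universal success might suggest earphone artefact, but that would survive clamping and disqualify the session. I'm more interested in having only one route to a positive. That shortchanges any real cases unable to take it. With a 220-Hz tone modulated at 40 Hz, for instance, the odd healthy listener shows up only at a sideband, so those need checking before anyone is called undetected.

But my tone is 440 Hz modulated at 80 Hz, where the available evidence says that the carrier suffices in healthy adults. And if all pass, there is nobody for a sideband to rescue.

So yes, I could conclude that. I'll keep the single 440-Hz test at 0.05 and report the detections, stating the stimulus, trial count and population.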